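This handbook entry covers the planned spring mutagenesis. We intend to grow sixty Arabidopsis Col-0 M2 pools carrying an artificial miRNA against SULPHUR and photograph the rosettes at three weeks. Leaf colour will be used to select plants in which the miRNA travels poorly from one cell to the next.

Vein halos from SUC2-driven small RNAs stay obvious, though diminished, in *pmr5* and *pmr6* leaves despite real movement defects.

1. Mutagenise a line expressing the miRNA from ATML1, because its bleaching depends on passage from epidermis to mesophyll.
2. Select partly regreened blades, since these mutants lose only some bleaching. Compare chlorotic area per rosette area with the parent's.
3. Measure the mesophyll/epidermis miRNA ratio before rejecting any plant for low abundance, because movement mutants can also contain less miRNA. Retain those with ratios below the parental value.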